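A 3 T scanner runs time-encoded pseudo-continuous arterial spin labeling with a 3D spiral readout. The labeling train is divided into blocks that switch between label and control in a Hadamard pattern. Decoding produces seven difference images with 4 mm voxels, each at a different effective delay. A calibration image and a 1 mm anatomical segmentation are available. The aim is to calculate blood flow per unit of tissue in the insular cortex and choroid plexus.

A quick gray and white matter regression would overstate the signal, by something like 10% in cortex and 30% in the plexus, depending on timing. The reason follows from what a voxel contains.

Magnetization adds by volume, and Hadamard decoding is linear. With fractions p and pure signals m for gray matter, white matter and cerebrospinal fluid (CSF), each decoded voxel therefore obeys

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF.

Dropping the last term requires mCSF to be zero. But labeled water enters CSF and relaxes slowly, giving about a tenth of the gray matter signal at routine timings. For a voxel without white matter, dropping it yields

ΔM/pGM = mGM + (pCSF/pGM)·mCSF.

The excess grows with the ratio of fluid to tissue. It is slight above 90% gray matter and large in the plexus, which is bathed in fluid.

To recover three unknowns, assume they are constant across a 5×5 patch. Stack its fractions into a 25×3 matrix P and its signals into y. Least squares gives

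m = (PᵀP)⁻¹Pᵀy.

The procedure follows:

1. Register all three fraction maps to the decoded images, verifying that the plexus counts as gray matter.
2. Fit a Buxton curve plus the arterial term 2·α·M0b·aBV·exp(−ATT/T1b), which lasts one block duration from arrival time ATT. The other symbols are labeling efficiency, blood equilibrium magnetization, arterial blood volume and blood T1, respectively. Subtract this term.
3. Solve for m at every delay, retaining CSF throughout, although it may only add noise when block and delay are both 1 s or less.
4. Fit the kinetic model to mGM.

Any signal that tracks pCSF enters mCSF, including residue from arteries crossing the fluid. That coefficient consequently cannot quantify blood–CSF exchange.

This derivation is idealized, and greater accuracy is unconfirmed in living brains. Refit with two columns and check that estimates rise chiefly along sulci and ventricles.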